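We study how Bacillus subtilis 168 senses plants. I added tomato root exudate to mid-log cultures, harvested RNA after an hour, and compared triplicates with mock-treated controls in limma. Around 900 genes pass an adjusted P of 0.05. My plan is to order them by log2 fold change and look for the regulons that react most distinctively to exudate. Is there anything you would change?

A doubling can be extraordinary for one gene and trivial for another. Your ordering treats them alike, so it will favor regulons that fluctuate in almost any experiment. I would judge each change against the gene's transcriptional plasticity (TP).

Start with a public B. subtilis compendium containing hundreds of samples from different media, stresses, and growth phases. Remove short or frequently undetected genes and poor libraries, normalize by TMM, and convert to log2(RPKM + 1). Smooth standard deviation over mean using locally linear LOESS with span 0.7. A gene's TP equals its residual plus the average fitted standard deviation.

Next, plot your absolute fold changes against TP. If they are unrelated, keep your plan. Otherwise, model log10|LFC| on log10(TP) with span 0.5, keeping upregulated and downregulated genes apart. Give each gene the score sign(LFC) × (10^residual + 10^m), with m being its group's average fitted value.

Run enrichment on both orderings of those genes, calling pathways at adjusted P < 0.1. Newly appearing regulons should lean toward low TP. Treat them as leads to verify, since pathway-level support comes from just one species.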